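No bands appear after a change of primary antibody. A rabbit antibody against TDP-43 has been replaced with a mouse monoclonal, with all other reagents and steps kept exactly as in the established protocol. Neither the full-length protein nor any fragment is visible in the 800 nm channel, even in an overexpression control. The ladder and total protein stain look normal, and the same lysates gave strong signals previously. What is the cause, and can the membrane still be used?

The cause is almost certainly the secondary antibody. If everything else stayed the same, the blot received an anti-rabbit secondary, which will not detect a mouse primary. That explains why even the overexpression control is blank despite a good transfer.

The membrane can still be used, and it does not need stripping. Wash it three times for 5 minutes in TBST, incubate with anti-mouse 800 at about 1:15,000 for an hour at room temperature in the dark, then wash and rescan. The primary is probably still bound if the membrane has been kept cold in buffer. If it has dried, rewet it first (briefly in methanol for PVDF), and repeat the primary overnight at 4°C if the signal is weak.

Anti-mouse 680 also works, and if it was already in the mix, check the 700 nm channel for the missing bands. Any mouse loading control will appear in the same channel as TDP-43, which matters particularly for actin at 42 kDa.

If the blot stays blank, spot 1 µl of primary onto nitrocellulose, block it and probe with the secondary. No spot suggests a bad secondary or an isotype mismatch. A bright spot points to the primary's dilution, species reactivity or epitope, so check the datasheet and try 1:500. Reprobing with the original rabbit antibody is the fallback.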